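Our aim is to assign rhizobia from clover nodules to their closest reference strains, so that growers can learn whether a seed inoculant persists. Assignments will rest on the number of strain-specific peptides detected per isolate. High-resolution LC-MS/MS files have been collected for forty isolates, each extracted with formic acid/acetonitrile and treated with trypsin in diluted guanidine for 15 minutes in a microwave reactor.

We will allow five missed cleavages initially, with peptides up to 6,000 Da, before counting strain markers. Partly digested peptides can dominate these preparations, so allowing only two could silently lose over half the identifications and leave strains unresolved. Because evidence for that loss is limited, we will plot all fragmented precursor masses, calculated as z × (m/z − 1.0073), and widen length and charge ranges to match. We will then compare limits from two upward at 1% false discovery rate, using the smallest near the plateau for every assignment.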